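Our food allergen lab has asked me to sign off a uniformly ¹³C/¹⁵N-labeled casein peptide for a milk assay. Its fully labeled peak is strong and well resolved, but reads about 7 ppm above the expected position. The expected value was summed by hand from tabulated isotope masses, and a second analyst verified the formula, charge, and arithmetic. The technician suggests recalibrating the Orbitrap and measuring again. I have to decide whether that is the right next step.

A hasty verdict that software caused this offset would send me after the wrong fault. Errors of this size can arise when MATLAB's isotopicdist is run near full enrichment with only its abundances changed. Our target, though, was added up directly and verified, so no simulator contributed to it. The technician's suggestion is right. I will recalibrate, confirm the mass accuracy with a known reference compound, and measure the peptide again. If the reference reads correctly and the offset remains, I will investigate the material before signing.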